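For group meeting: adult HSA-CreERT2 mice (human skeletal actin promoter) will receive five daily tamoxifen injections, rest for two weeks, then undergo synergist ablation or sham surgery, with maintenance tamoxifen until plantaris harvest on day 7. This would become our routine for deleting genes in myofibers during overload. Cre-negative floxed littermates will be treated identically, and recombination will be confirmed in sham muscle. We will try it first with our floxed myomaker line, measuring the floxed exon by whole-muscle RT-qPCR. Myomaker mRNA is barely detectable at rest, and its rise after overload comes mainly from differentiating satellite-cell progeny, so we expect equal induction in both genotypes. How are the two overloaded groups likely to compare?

I'd expect equal induction if deletion stays confined to nuclei already in fibers before surgery. Tamoxifen's own effects are matched by the Cre-negative littermates. Quiescent satellite cells don't express skeletal actin, so they should come through the first five injections with myomaker intact.

But that makes HSA fiber-specific in resting muscle, where hardly anything is differentiating. After ablation, satellite-cell progeny turn on skeletal actin as they differentiate, overlapping with myomaker expression. Once they fuse, their nuclei also enter cytoplasm already containing CreERT2. With maintenance tamoxifen present, both routes can delete the exon in the very population supplying my signal, though results on deletion before fusion differ between labs.

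Could timing rescue the expectation? Myomaker can rise before much Cre accumulates, and existing transcripts will outlast recombination, so some induction should survive. Still, differentiation and fusion run for several days before the day 7 harvest, enough time for deletion and mRNA decay. I can't assume the loss is negligible. Confirming recombination in sham muscle won't reveal it, because those differentiating cells are essentially absent there.

So I expect lower myomaker mRNA in overloaded Cre-positive muscle than in overloaded Cre-negative muscle, probably still above sham, by a margin I can't predict. That could easily be misread as evidence that existing fibers supply much of the myomaker. Deletion before fusion might also impair fusion and hypertrophy.

Maintenance dosing does serve a purpose, since without it newly added nuclei bring intact alleles into the fiber. But catching those nuclei sacrifices the ability to attribute a phenotype to existing fibers, and the two-week rest only provides a washout if dosing stays off.

I'll propose keeping the five injections and the rest, omitting maintenance tamoxifen, and describing the routine as deletion in pre-existing myonuclei. Only on that schedule would I expect roughly equal induction.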